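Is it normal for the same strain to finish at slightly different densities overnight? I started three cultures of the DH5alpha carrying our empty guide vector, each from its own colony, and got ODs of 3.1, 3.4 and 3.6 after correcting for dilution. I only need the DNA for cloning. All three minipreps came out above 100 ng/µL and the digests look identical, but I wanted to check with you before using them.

Yes, that's completely normal, and all three preps are fine to use. ODs of 3.1 to 3.6 are within about 8% of their average, which small differences in inoculum, aeration and pipetting easily explain. Your yields are plenty for cloning and the digests agree, so go ahead with whichever prep is most concentrated and keep the other two at −20 °C as backups.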